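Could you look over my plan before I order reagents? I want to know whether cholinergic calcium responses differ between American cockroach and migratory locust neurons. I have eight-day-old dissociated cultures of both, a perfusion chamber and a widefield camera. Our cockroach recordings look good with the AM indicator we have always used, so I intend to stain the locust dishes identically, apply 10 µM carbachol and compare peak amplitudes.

Add Cal-520 AM and calcimycin to your order. Locust neurons in culture rapidly sequester and extrude several common AM indicators, so identical staining could leave them with far less cytosolic dye. That would look just like a species difference. The evidence is qualitative and comes from one laboratory, so test your own dye alongside Cal-520.

For Cal-520, rinse for 10 minutes in L15 containing 10 mM HEPES (pH 7.3), then incubate with 8 µM dye in the same medium at 30 °C for 90 minutes.

Follow both dyes in both species for a whole session. Speckling suggests trapping, while dimming in fields you have kept dark suggests loss. Challenge some dishes early and others late with 5 µM calcimycin, an ionophore that raises calcium without receptors. Choose one indicator that responds strongly at both times in both insects.

Then run your carbachol comparison, closing every recording with calcimycin. Using background-subtracted traces, report 100 × (peak ΔF/F − prestimulus ΔF/F)/(calcimycin peak ΔF/F). Your cockroach-only projects can keep their present dye.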